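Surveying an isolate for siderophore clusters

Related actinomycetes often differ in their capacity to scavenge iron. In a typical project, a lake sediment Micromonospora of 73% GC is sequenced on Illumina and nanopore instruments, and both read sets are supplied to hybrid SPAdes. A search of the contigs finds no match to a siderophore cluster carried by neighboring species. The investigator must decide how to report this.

A search examines only what was assembled. Hybrid SPAdes inherits the holes in its short-read graph, even with abundant long reads and deep PCR-free libraries. Beyond 70% GC, these can swallow whole clusters and upwards of a tenth of a genome. Outcomes differ between laboratories, and hybrids at 30–68% GC may lack almost nothing, so check each strain.

Build a separate assembly from long reads, correcting older nanopore data with short reads. Compare the assemblies by nucleotide alignment. Report absence only when both the long-read assembly and the raw long reads lack the cluster.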